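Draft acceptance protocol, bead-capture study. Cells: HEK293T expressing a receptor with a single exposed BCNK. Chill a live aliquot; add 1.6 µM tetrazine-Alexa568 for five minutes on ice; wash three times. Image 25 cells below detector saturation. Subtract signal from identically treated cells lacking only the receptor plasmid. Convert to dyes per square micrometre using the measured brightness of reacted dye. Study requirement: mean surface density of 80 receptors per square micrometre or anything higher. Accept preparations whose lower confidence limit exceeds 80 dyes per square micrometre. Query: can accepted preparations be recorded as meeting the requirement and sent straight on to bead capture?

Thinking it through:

Since the requirement is only a minimum, what matters is whether the dye count could overstate the receptor count. My first thought is that five minutes on ice at 1.6 µM may not label every BCNK, and some of the handles may have lost reactivity. But each receptor has only one site, so incomplete labelling undercounts receptors. It could make you reject a good preparation, but it wouldn't make a poor one pass, and there is no upper limit for hidden receptors to breach.

Overcounting would need signal from somewhere else. BCNK can enter other proteins at their amber stop codons, and dye can stick nonspecifically, but your control lacks only the receptor plasmid. It therefore retains the amino acid and suppression machinery and should account for most of that background. Internal receptors should contribute little, because Alexa568 is charged and crosses intact membranes poorly, while the cold suppresses endocytosis. Three washes deal with free dye.

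Next I'd look at the conversion. Tetrazine can quench its attached fluorophore, so calibrating against unreacted dye could inflate the count, but you use the reacted form. Staying below saturation keeps the measurement linear, and any self-quenching at high density would again push the estimate down. Transfected cells vary considerably, and 25 is a modest sample, but the specification concerns the mean, and using the lower confidence limit makes that variation count against acceptance, given ordinary representative sampling. Only an aliquot is labelled, so the cells going to the beads keep their receptors unmodified.

I see no substantial route to a false pass beyond the statistical uncertainty you have already allowed for, and I'm fairly confident the test errs on the conservative side. Yes, record accepted preparations as meeting the requirement of at least 80 receptors per square micrometre and send them on to bead capture.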